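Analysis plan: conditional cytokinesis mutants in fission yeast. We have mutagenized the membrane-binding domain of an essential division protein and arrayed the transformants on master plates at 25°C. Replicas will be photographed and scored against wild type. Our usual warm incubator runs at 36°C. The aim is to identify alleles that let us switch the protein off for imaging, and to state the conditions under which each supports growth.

Every master will be replicated to 25, 34, and 36°C before anything is discarded. Colonies growing at 25°C and failing at either warm temperature will count as candidates. Growth will be reported per temperature, with untested intervals left unresolved.

The middle plate is included because heat can compensate for a defect. Budding yeast altered near a lipid-binding pocket can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2. That evidence is narrow and may not extend to fission yeast, so any reversal will be repeated with incubator temperatures verified.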